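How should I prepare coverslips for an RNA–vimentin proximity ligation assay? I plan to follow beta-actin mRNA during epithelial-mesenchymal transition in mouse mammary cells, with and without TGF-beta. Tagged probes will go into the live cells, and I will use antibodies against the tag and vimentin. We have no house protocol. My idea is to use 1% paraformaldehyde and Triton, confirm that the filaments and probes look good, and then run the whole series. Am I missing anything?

Best answer: Start with methanol and acetone instead. For live-probed poly(A)+ mRNA and vimentin in A549 cells, they give more proximity ligation (PLA) signal than 1% paraformaldehyde (PFA) and Triton. Putting the PFA in BRB80, a microtubule-stabilizing buffer, does not make up the difference. Your visual check would miss this, because probe volume and vimentin staining are similar under both treatments. With your transcript and cells the advantage is a reasonable expectation, and it is cheap to act on.

1. Deliver the probes and give the cells 15 minutes in growth medium to recover.
2. Fix in methanol for 10 minutes, then permeabilize in acetone for 2 minutes. The usual temperature for both is −20 °C.
3. Rinse, block, and add the anti-vimentin and anti-tag antibodies. One workable dilution is 1:1000 for each.
4. Add the PLA secondary probes, then ligate and amplify according to your kit.
5. Collect stacks through entire cells, and divide each cell's puncta by its probe volume.
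6. Alongside, run untagged probes and a depolymerization control, such as 6 mM acrylamide for 4 hours. Both should be nearly blank.

As for the reason, PFA might upset RNA–filament contacts or make them harder to detect. It is just as conceivable that solvents open the cell to the reagents or drop RNA onto filaments close by. Since that last possibility would inflate the count, read your numbers only against other samples prepared the same way.

If you want to confirm the gain in your cells, run PLA on matched coverslips with methanol then acetone, PFA then Triton, and PFA then acetone. Look for more signal with clean controls and unchanged probe volume. You need not wait for that, though. Begin with methanol and acetone, and use them identically with and without TGF-beta.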